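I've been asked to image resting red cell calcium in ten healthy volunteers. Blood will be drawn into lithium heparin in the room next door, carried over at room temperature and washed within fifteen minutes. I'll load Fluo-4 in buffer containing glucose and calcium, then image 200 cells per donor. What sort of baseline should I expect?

These are living cells in a warm tube with no added fuel. Any sample that stays active after collection can turn into something different before it's measured, but that takes time. Red cells kept in warm heparin for a day or more can read too high, probably because they run short of ATP and their membranes deteriorate.

Mine will wait fifteen minutes, which barely dents the plasma glucose, and then they go into buffer with more. They count as fresh.

If they were travelling for days, I'd use citrate-phosphate-dextrose-adenine at 4°C and check it against fresh blood, since laboratories report mixed results. For fresh cells, that anticoagulant and heparin give similar resting signals, so switching would gain me nothing. I'll keep the heparin, wash and load as planned, and expect an ordinary low baseline.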